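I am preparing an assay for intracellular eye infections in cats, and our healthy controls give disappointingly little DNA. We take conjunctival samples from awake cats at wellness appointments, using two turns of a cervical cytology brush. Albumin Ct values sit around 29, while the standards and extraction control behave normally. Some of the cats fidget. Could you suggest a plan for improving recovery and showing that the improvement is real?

The natural first move is to sedate the cats and brush more firmly. I would try a small flocked swab before either. Even in motionless, anaesthetised cats, expect a cervical brush to recover only about a fifth as much host DNA as the swab. Extra force addresses how cells come loose, while leaving open whether the head fits against the mucosa, keeps its load and surrenders it to the buffer. The swab also tends to be gentler and easier to handle.

Begin by deciding what improvement you need to detect. For 80% power, divide the SD of the paired differences by that improvement, square the result, multiply by eight and add two. With a provisional SD of 2 cycles and a target of 1.5, you need about 17 cats. Enrol more so that you can remove any that test positive for the infection. Exclude cats with inflamed eyes too, because their inflammatory cells contribute albumin copies.

At each appointment, swab one eye and brush the other according to a random allocation prepared beforehand. Keep storage, extraction and elution volume exactly as they will be in service, so that losses on the device count against it.

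Next, run duplicate albumin reactions and obtain the efficiency, E, from a standard curve. Test for inhibition by diluting extracts of both kinds tenfold and looking for a shift near 3.3 cycles.

Average the duplicates and subtract the swab value from the brush value, cat by cat. Base your decision on these differences, since the two sets of raw values may overlap. If the differences are approximately normal, use a paired t-test. Your fold improvement is (1 + E)^(mean difference), where E = 1 means perfect doubling.

Keep the conclusion to host DNA from healthy cats with your equipment. Whether the benefit extends to diseased eyes, pathogen detection or smear quality would need direct testing.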